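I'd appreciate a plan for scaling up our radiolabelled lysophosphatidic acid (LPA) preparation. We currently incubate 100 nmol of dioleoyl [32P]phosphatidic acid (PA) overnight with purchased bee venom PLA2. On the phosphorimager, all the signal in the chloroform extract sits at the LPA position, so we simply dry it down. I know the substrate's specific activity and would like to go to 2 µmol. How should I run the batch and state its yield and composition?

Before committing 2 µmol, find out how much of the starting label ends up in that spot. Bee venom PLA2 preparations can dephosphorylate newly made LPA. This sends radioactive phosphate into the layer you discard and leaves monoglyceride, which the imager cannot see, in the layer you keep. A contaminating phosphatase is the inferred cause, and no typical loss is established, so test the lot you will use.

1. Set up a small digest and a matching tube without enzyme. Sample both at several times, including your overnight endpoint. If you can get glycerol-labelled PA, include it, because its products stay detectable after losing phosphate.

2. Count the input and both phases at each time, scaling aliquots to total volumes. This is the key measurement missing from your routine.

3. Separate aqueous LPA from inorganic phosphate by butanol re-extraction or chromatography. Poor extraction also puts counts in the water.

4. Work out f = (phosphate counts with enzyme − phosphate counts without enzyme) / input counts. Provided all the PA goes through LPA, 2 µmol will give 2(1 − f) µmol LPA, 2f µmol monoglyceride and 2 µmol fatty acid before handling losses.

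5. Develop a second plate in hexane/diethyl ether/acetic acid, 60:40:1, with monoglyceride, diglyceride and fatty acid standards, and spray it with primuline. Phospholipid solvents crowd these compounds near the front. Diglyceride would suggest that PA itself is losing phosphate too.

6. If monoglyceride builds up, use a shorter incubation, less enzyme or a purer preparation for the large batch. Where composition matters, isolate the LPA by preparative TLC and confirm its purity by staining.

7. Divide the final LPA counts by the substrate's decay-corrected specific activity, and compare that amount with 2 µmol for your yield.

Meanwhile, label existing material "crude LPA containing fatty acid and possibly monoglyceride". You can drop the last component if both checks show negligible amounts.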